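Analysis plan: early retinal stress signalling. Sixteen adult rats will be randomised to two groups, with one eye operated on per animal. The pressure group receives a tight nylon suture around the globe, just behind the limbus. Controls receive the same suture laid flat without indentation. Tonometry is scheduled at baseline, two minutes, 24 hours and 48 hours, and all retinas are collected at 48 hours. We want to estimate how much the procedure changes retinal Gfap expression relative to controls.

The control group will be analysed as designed. A flat suture becomes a concern when it stays on for weeks, because it can raise pressure within three to five weeks despite normal early readings. Such experiments need very loose, visibly gapped shams and weekly pressure checks. Our tissue is collected at 48 hours, well before that rise is expected, so the flat suture is a suitable control. We will compare log normalised expression by Welch's t-test, with one value per rat, and report the fold change, its 95% confidence interval and each group's pressures.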